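Dear student,

A spotless sequence trace from a lizard's blood is easily misread as proof of a single parasite. Certain primers for Hepatozoon actually copy its relative Schellackia better, so an animal carrying both can yield the relative's sequence alone.

A deeply covered bacterial genome invites similar trust. Where GC content is extreme, an assembly built first from short reads may lack large regions that long reads recover, perhaps because of biased libraries or collapsed repeats. In each case, convincing output conceals the sequences that the method handles badly.

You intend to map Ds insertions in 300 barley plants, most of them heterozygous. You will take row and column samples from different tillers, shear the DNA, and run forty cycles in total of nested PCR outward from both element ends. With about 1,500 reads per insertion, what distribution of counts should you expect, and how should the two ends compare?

Your templates start at similar amounts, but differ in sequence and undergo long amplification. Slight differences then multiply: a template copied 0.89 times as well per cycle finishes forty cycles at about 1% of its rival.

Each junction could thus be the favoured parasite or the hidden one. I would expect a broad smear of counts and many lopsided pairs. If you kept only a central peak with both ends present, you would lose real insertions.

That forecast comes from maize Mutator, where yields span hundreds of times and some sites lack an end entirely, probably through differences in repeats and flanks. There, the same insertion returns comparable counts from separate pools. Check Ds by comparing ends among two-axis calls, and rows with columns, which should correlate.

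Base your calls on that repetition. Combine the ends, normalize the pools, and accept either junction above background in one row and one column, however unusual its count. Then sow progeny to confirm transmission.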